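A poor rapid Nanopore library looks like a request for more DNA. However, more extract also means more elution buffer, and one kit's buffer reportedly inhibits library preparation, possibly through its preservative. Topping up can leave you worse off.

A low oxidised glutathione result from blood can deceive in a similar way. After extraction with chloroform, the enzyme assay runs slowly, probably because some solvent remains. Both shortages are apparent ones, arising from something pipetted in with the sample. Users of our luminometer may face the following choice.

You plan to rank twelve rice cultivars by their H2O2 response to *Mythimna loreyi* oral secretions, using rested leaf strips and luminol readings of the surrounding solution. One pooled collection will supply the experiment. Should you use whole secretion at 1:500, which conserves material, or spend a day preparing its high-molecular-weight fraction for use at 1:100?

Whole secretion delivers all its ingredients to the light-producing reaction, just as those extracts deliver buffer or solvent. Readings will be too low, and cultivars with quite different responses may tie at baseline. Here the interference is native to the stimulus, so there is no solvent to swap, and using less also elicits less.

We recommend the second option. Even at 1:500, the crude secretion suppresses luminol enough to make a leaf-strip burst undetectable, and heating is unlikely to rescue it. Prepare the fraction by dialysis in 3.5 kDa tubing, bearing in mind that small elicitors may escape. Use the retained liquid at 1:100, take a baseline, and compare cultivars at one, three and five hours.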